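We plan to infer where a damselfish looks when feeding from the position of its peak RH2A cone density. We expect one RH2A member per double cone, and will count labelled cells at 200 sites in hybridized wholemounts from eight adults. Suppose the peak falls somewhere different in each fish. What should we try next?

Consider what those cones must endure before you count them. Treatments that open up a sample can also carry off its exposed parts. When EDTA is used to remove part of ATP synthase from cyanobacterial membranes, it takes the light-harvesting antennae too, hiding much of the gain in activity in dim light.

Hybridization probably removes photoreceptors in patches. Densities then read low, and your peak may simply mark the best-preserved area, implying the wrong line of sight. Extra counting sites cannot recover absent cells.

Next time, mark the orientation of both eyes and hybridize only one. Confirm in intact patches across it that virtually every double cone has one RH2A member. Then count pairs by shape in the other, fixed but unhybridized retina, once per pair, and take the viewing direction from that map's peak.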